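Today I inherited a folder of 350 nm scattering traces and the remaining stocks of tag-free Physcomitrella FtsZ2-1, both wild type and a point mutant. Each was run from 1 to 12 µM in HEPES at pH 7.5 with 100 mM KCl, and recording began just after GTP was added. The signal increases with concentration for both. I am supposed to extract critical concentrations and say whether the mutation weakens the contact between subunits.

Traces like these arise whenever large particles form, whether they are filaments or aggregates. Moss FtsZ2-1 aggregates near neutral pH, so fitting this folder could give me a solubility difference that I would mistake for an affinity difference. I need new measurements.

I will exchange both stocks into 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. I must titrate with KOH because sodium inhibits activity, and avoid extra KCl because it precipitates the protein. After centrifuging, I will measure what remains soluble. If little does, I will repurify at pH 9.5 from lysis onward.

At each concentration I will record a baseline at 25 °C, add 5 mM GTP, and subtract a matched GTP-free control. Negative staining should show filaments only with GTP. Then I can plot plateau signal against concentration and extrapolate the linear part to zero, expecting roughly 2 µM for wild type.

The evidence behind this buffer is thin, so I will test the mutant's solubility in a small aliquot first. My conclusion will apply to pH 10.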